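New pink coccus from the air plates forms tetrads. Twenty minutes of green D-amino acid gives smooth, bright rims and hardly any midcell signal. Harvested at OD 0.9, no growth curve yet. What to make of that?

My best bet is that the cells were already slowing down at OD 0.9, so few were building septa. D-amino acid probes also enter existing wall through transpeptidase exchange, which can give smooth, bright rims with little growth. Without a growth curve, that OD could well be near stationary phase, so I wouldn't read an unusual growth mode into it yet.

Dilute an overnight culture about 1:100 into fresh medium, shake at 25 to 30 °C, and follow the OD. Label at about 0.2 to 0.4, after at least three doublings, alongside a dense culture. If midcell bands appear only in the young cells, you have your answer.

The septa could also be present but poorly resolved or unlabeled. In Deinococcus radiodurans, itself a pink tetrad former, a pulse of the green probe BADA labels the outer wall and leaves even growing septa essentially dark. That may not hold for your isolate or probe, so check in the same session. Keep some cells unfixed, add Nile red at about 1 to 5 µg/mL, and take a z-stack with a 100× oil objective. Partial septa suggest ongoing division, whereas complete, dark cross walls may just predate the pulse. If partial septa stay dark in growing cells, try the smaller probe HADA, again checking against Nile red.

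The next possibility is the pulse length. Twenty minutes could label the whole wall of a fast grower and wash out the contrast. Aim for 5 to 10% of a doubling time at 250 to 500 µM, or simply compare 2, 5 and 20 minutes. Stop with ice-cold 70% ethanol and wash three times in PBS, because live cells can split during handling and turn labeled septa into outer wall. Include unlabeled cells to check autofluorescence, and cells killed before labeling to check for dye sticking to the surface.

Pink tetrads from air suggest Kocuria rosea or a Deinococcus, among others, so send off a 16S PCR while the curve runs. If it is D. radiodurans and your probe is BADA, expect bright rims and dark septa even in a healthy, growing culture.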